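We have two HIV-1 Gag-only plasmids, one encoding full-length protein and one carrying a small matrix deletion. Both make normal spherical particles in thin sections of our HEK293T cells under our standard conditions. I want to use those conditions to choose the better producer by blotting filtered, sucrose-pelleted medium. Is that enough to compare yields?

Yes, it is. A pellet band can mislead when a mutant's assembly has never been examined, as with the capsid N-terminal deletion that releases sedimentable Gag from HEK293T cells without recognizable particles in sections. Both of your constructs already form normal particles in the very system you will use, so that question is answered.

Transfect replicate dishes, harvest equal volumes at the same time, and process them identically. Quantify the bands within the blot's linear range, using an antibody whose epitope both proteins retain. Choose the plasmid with the higher yield.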